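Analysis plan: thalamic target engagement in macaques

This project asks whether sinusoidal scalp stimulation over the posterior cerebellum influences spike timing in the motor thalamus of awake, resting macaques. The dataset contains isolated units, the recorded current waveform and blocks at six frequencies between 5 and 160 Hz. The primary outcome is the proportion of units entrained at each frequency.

**Primary measure.** After moving-template artifact subtraction, we will assign each spike a stimulus phase θ. Every unit will receive a histogram and two phase-locking values per frequency: PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Their maximum will determine entrainment.

**Rationale.** Cerebellar folding probably lets each half-cycle recruit a different Purkinje population. Converging outputs can then produce firing peaks 180° apart, driving PLV1 toward zero despite tight locking. PLV2 maps both peaks onto one angle. Omitting it could make effective stimulation appear ineffective.

**Decision rule.** With N spikes, the maximum must exceed 4.2/√N. This leaves a margin for six tests above the single-test 1% level of about 2.3/√N. Because those levels assume independent spikes, we will also estimate chance from false periods unrelated to the stimulus or its harmonics, and repeat the analysis with other thresholds.

**Reporting.** We will present both tuning curves and the fraction of entrained units with PLV2 above PLV1, checking their waveforms across phases. These units will be called bimodal, which describes shape without establishing wiring. Findings in anesthetized rats may not transfer to primates, so no frequency will be presumed optimal.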